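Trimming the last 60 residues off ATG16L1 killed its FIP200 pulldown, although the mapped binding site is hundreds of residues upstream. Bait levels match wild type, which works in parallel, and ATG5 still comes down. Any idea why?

My best bet is that you've broken the WD40 propeller, and the remainder is interfering with the upstream site. The last 60 residues include the final repeat and part of the previous one, so the ring can't close. Losing even one repeat can abolish FIP200 binding and do more harm than losing the whole domain, perhaps because the remnant misfolds or masks the site. Normal bait levels don't establish folding, and ATG5 binds a short helix at the extreme N-terminus that can work regardless.

This may not hold for every construct or cell type, so test it by removing the whole propeller, ending at around residue 300, which retains the FIP200 site at roughly 230 to 245. Run that beside wild type and your truncation, ideally with a FIP200-site deletion as a negative control. If the shorter protein binds again, the partial propeller is the problem. Even partial recovery counts, since removing the domain can itself weaken FIP200 and WIPI2 binding. While you clone, compare supernatant and pellet after spinning lysate at 100,000 g for 30 minutes, and probe your existing pulldowns for HSP70 and WIPI2. Extra HSP70 or pelleting supports misfolding. WIPI2 binds right beside FIP200, so losing it too suggests that the whole region is inaccessible.

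The second possibility is an unintended change in the construct. Sequence the entire plasmid now and confirm that it is the same isoform as your wild type, because a mutation or small deletion in the binding site would leave expression and ATG5 binding intact. If you find one, reclone from the working plasmid.

Less likely, the interaction needs the propeller in your conditions, directly or through localisation or a bridging partner. FIP200 can bind without this domain, so I'd pursue that only if the clean deletion also fails. In that case, compare the constructs in ATG16L1 knockout cells, where dimerisation with endogenous protein can't confuse matters, then test direct binding with purified fragments.

For further mapping, use whole-domain deletions or surface point mutations, since cutting partway into the propeller is likely to give the same ambiguous result. If you also test rescue, expect little LC3 lipidation from your truncation. The clean deletion may respond hours late, so sample at one, three and six hours of starvation, with and without bafilomycin.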